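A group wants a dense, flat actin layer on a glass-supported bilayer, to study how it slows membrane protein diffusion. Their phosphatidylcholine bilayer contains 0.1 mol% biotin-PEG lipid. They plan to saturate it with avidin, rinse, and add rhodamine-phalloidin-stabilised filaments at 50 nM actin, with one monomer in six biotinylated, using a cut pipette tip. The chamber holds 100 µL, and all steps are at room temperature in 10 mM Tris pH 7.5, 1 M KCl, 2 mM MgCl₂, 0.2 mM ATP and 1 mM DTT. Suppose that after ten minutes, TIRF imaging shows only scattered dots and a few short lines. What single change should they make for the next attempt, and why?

I first want to know whether enough actin reaches the surface. At 50 nM, 100 µL contains 5 pmol, and with 370 subunits per micron that could lay over a hundred microns of filament on each square micron of a half square centimetre floor. Diffusion delivers only the nearest 15 µm or so in ten minutes, but that still gives about one micron per square micron. A sticky surface should already show an obvious mesh, so more actin or time is unlikely to be the main remedy.

Anchors also look plentiful. At 0.1 mol% there are about 1,400 biotin lipids per square micron, spaced under 30 nm apart, and each micron of filament carries about sixty biotins. Once attached, a filament should quickly zip down flat. Dots and short lines suggest filaments held at rare points, with most of their length outside the evanescent field.

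They could instead be fragments, but phalloidin strongly suppresses depolymerisation and the cut tip limits shear. Leftover avidin could cap the roughly 8 nM of actin-bound biotin, although a thorough rinse should take a micromolar solution well below that.

The molar KCl is conspicuous, yet I expect both stabilised filaments and biotin binding to tolerate it. It does shrink the screening length to about 0.3 nm, removing the attraction between positive avidin and negative actin. Lowering it might recover adsorption through charge, but a working biotin linkage should not need that help.

That leaves the linker itself. With so many encounters and so few attachments, each encounter must rarely succeed. Avidin is glycosylated and binds biotin in a deep pocket, and its enormous affinity for free biotin need not carry over to biotin held close against a filament, especially when the avidin is itself tethered among PEG chains.

I would replace avidin with streptavidin and keep everything else the same, rinsing thoroughly before adding actin. It lacks the sugars and generally holds conjugated biotin well, so I expect long filaments pinned flat and accumulating into a mesh. I am fairly sure that capture is the failing step, and only moderately sure that poor access to avidin explains it.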